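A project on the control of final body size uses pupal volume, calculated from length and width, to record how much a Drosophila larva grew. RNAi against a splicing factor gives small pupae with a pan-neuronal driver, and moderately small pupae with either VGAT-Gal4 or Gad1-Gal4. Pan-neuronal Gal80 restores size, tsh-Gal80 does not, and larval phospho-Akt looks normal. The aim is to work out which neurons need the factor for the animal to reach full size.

A quick reading would credit GABAergic neurons, although the two drivers could be shrinking the animal through different cells.

A driver's phenotype reflects every cell it reaches. In larvae, the common VGAT-Gal4 and Gad1-Gal4 lines reach different populations, each only partly GABA-positive. VGAT-Gal4 also reaches the growth-regulating insulin-producing cells (IPCs), which Gad1-Gal4 does not. If contributions roughly add, the volume deficits are:

D(VGAT) = I + V

D(Gad1) = G

Here I comes from IPCs, V from the other VGAT-Gal4 cells, and G from Gad1-Gal4 cells. Equal deficits imply only that I + V = G, which can hold even when V is zero.

The existing controls cannot isolate I. IPCs are brain neurons, so pan-neuronal Gal80 protects them and tsh-Gal80 does not. Normal phospho-Akt cannot set I to zero either, because IPCs appear able to affect size independently of insulin-like peptides. The terms must be separated experimentally.

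1. Cross each driver to a reporter and stain for Ilp2 and GABA, including the stage when growth first diverges.
2. Estimate I by knockdown with Ilp2-Gal4, remembering its weak nerve cord expression. Measure the sexes separately throughout.
3. Estimate V by combining VGAT-Gal4, UAS-RNAi, Ilp2-LexA and LexAop-Gal80. Compare knockdown with matched controls, with and without subtraction. Full rescue implicates IPCs, partial rescue suggests several sites, and no rescue points elsewhere.
4. Confirm restored protein or reporter loss in IPCs. Protection can be incomplete in about a fifth of larvae, making leftover I look like V.
5. If Ilp2-Gal4 and Gad1-Gal4 each give partial effects, combine them. A larger deficit approaching the pan-neuronal one supports additivity.

The functional precedent rests on one gene, and subtraction from VGAT-Gal4 extends a method shown with Ilp2-Gal4, so these crosses must decide whether I matters here. Report G as a requirement in Gad1-Gal4-expressing cells until an intersection validated by GABA staining narrows it.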